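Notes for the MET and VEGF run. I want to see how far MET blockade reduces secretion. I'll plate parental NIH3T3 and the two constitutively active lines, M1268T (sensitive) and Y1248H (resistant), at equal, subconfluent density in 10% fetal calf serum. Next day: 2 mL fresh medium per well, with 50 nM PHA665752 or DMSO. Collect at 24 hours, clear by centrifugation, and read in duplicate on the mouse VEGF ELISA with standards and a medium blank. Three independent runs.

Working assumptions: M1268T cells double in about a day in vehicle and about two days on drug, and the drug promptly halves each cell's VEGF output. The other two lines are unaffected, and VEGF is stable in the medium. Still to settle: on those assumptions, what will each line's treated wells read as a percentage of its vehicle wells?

Your ELISA measures everything accumulated over 24 hours, so each reading reflects output per cell multiplied by the average number of cells present during that day. The concern is that slower growth on drug could masquerade as reduced secretion, and your assumptions let us size that directly.

In vehicle, M1268T cells grow from one unit to two. With exponential growth, their average number over the day is 1 divided by ln 2, or about 1.44 units. On drug they grow from one to about 1.41, averaging about 1.20 units. The treated wells therefore have about 83% as many cell-hours in which to secrete. Halving each cell's output gives 0.5 times 0.83, or about 41% of vehicle.

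Slower growth alone would thus lower VEGF by only about 17%. Even immediate, complete arrest would leave it at about 69% of vehicle, so cell number cannot account for a fall to 41%. It adds about nine percentage points to a reduction that is mainly due to secretion. The fresh medium removes VEGF made before treatment, and your medium blank covers any serum background.

You should expect roughly 100% for parental NIH3T3, 100% for Y1248H and 41% for M1268T, after blank subtraction. Describe the last as about 60% less accumulated VEGF, corresponding to 50% less output per cell. To recover that per-cell figure experimentally, count parallel wells at the start and end and divide by the time-averaged cell number. Dividing by the final count alone would overcorrect, giving about 59% of vehicle and understating the inhibition.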